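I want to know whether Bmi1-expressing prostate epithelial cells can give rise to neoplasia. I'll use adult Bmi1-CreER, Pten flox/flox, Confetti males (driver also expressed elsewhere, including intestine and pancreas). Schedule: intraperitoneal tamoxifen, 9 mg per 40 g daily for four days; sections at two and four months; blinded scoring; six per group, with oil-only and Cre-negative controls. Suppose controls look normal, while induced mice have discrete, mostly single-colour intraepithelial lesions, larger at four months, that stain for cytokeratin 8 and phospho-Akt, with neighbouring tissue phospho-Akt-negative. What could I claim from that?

The main issue is whether the lesions arise from the targeted epithelial cells or are induced by Pten loss elsewhere. The dose, about 225 mg/kg daily, will also cause recombination in the intestine, pancreas and possibly prostate stroma. However, a circulating influence would reach whole glands, and mutant stroma would be expected to stimulate several neighbouring epithelial lineages. Neither readily produces discrete, single-colour, cytokeratin 8-positive foci with phospho-Akt confined to them. That pattern fits Pten loss within the founding epithelial cell. Disease elsewhere could shorten survival, so the mice need monitoring, but it is a poor explanation for these lesions.

Chance merging is also unlikely to explain the colours. With four roughly equal colours, two independent founders would match about a quarter of the time and three about one time in sixteen. Unequal colour frequencies raise those figures, but widespread merging would still give many mixed lesions.

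Tamoxifen can disturb androgen signalling, but it clears over days to a few weeks, whereas the lesions enlarge between roughly weeks eight and seventeen. Normal tamoxifen-treated Cre-negative controls further exclude the drug alone as the cause.

The results would support the claim that prostate epithelial cells expressing Bmi1 at induction can, on losing Pten, initiate growing, largely clonal intraepithelial neoplasia with a luminal phenotype. Pten staining would directly confirm the deletion. The claim would not extend to invasive cancer, a necessarily luminal or stem-cell founder, or greater susceptibility than Bmi1-negative cells.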